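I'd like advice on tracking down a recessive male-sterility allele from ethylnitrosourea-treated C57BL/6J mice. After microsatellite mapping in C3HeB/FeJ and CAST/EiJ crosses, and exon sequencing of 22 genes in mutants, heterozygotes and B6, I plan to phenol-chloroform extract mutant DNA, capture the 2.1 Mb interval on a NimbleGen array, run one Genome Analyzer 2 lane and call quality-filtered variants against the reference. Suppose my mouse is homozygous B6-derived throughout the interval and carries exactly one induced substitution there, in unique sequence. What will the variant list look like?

The mouse reference genome is itself C57BL/6J, so an interval that is homozygous B6-derived should match it almost base for base. The thousands of differences that C3H or CAST sequence could contribute are absent from this animal's interval.

Coverage should be ample. One lane gives roughly several hundred megabases or more, so even if only a third to a half lands on target, you should average at least several tens of reads per base across 2.1 Mb. Capture is uneven and repeats are largely left off the array, but your substitution is in unique sequence, and one mismatch will barely affect hybridisation to long probes.

Could sequencing errors or pre-existing differences in your B6 stock obscure it? They would have to produce numerous convincing homozygous calls. With raw error rates of roughly 1%, errors usually appear in only a read or two at a site, whereas your mutation should appear in virtually every read, on both strands. Systematic errors tend to show poor quality, strand bias or partial allele fractions, so few would survive filtering as homozygous calls. Colony drift and mistakes in the reference could give real homozygous differences, but these are rare in B6J, and you are examining less than a thousandth of the genome. That makes an occasional extra call possible, but not a confusing list. Routine Sanger confirmation in mutants, heterozygotes and your parental B6 DNA would identify such a call, because it would also be present in the parental stock.

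Expect a very short list, probably with just one convincing entry in the interval: your induced single-base substitution, called as homozygous, with nearly 100% of reads carrying the mutant base.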